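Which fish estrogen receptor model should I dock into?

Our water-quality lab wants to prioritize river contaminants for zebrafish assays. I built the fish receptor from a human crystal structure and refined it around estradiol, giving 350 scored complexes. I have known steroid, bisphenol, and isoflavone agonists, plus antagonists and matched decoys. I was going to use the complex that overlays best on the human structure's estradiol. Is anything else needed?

Your priority list could end up rich in steroids while missing other estrogenic contaminants. Refinement favors its own ligand's family, and a perfect overlay cannot tell you how the vacant pocket will rank bisphenols. A model with estradiol reversed, or missing a familiar hydrogen bond, might do better.

Keep roughly 25 complexes using normalized docking and protein-quality scores, weighted equally. Turn their residue contacts into interaction fingerprints and cluster by Jaccard distance, trying 0.6 as the cutoff. Above all, carry forward the top member of every cluster, however lonely or odd it looks.

Dock your reference compounds three times into each candidate and the unrefined model, keeping the best scores. For each family, divide the fraction recovered by the fraction of the library selected at 1%, 5%, and 10%. Check separation from antagonists too. Pick models that cover the families you monitor, even if that means the unrefined one.

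This approach comes from limited GPCR work, so verify your choice on agonists left out of the selection.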